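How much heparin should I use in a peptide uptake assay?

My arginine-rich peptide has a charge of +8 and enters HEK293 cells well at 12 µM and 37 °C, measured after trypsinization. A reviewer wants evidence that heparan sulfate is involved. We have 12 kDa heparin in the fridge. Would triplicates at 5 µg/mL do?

Most people would pick one dose like that and expect a drop. However, yours gives about 29 peptides per chain, and each chain holds around seven. Overloaded long chains can form big complexes that cells apparently endocytose, lifting uptake severalfold. Low doses can also inhibit, and results vary between labs, so arithmetic cannot tell you which you will get.

Run 0, 5, 10, 20, 65 and 150 µg/mL instead, treating the top two as competition controls. An aggregate-driven rise should flip to inhibition with excess heparin or at 4 °C, and disappear with short fragments.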